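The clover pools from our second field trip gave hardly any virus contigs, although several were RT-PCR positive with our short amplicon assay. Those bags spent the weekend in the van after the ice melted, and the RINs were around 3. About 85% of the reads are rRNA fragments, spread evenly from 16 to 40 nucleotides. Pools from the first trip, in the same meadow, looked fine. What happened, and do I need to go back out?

The RNA degraded in the warm van, and yes, I'd go back if you need these pools to be comparable with the first trip. Broken rRNA fell into the small RNA size range and crowded out the viral siRNAs, hence the flat length profile. A short RT-PCR amplicon survives that damage, so those positives are still believable.

First, spend an hour on what you have. Remove the rRNA reads, keep those of 21 to 24 nucleotides, and map them to your first-trip contigs and known clover viruses. Reads spread along a genome on both strands support a detection, but treat absences as inconclusive. Re-extracting the same leaves won't help, and deeper sequencing is poor value.

When you resample, take young leaves and put them straight onto dry ice or into a dry shipper, then into the -80 that day. If delays are possible, cut the tissue small and submerge it in five to ten volumes of RNAlater, which tolerates about a week at room temperature. Keep a duplicate of each sample, and aim for a RIN of about 7 or better before making libraries. Record the new date, since infection changes through the season.

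If you can't return, screen the existing RNA with short amplicon assays, or try rRNA-depleted, random-primed sequencing with a kit meant for degraded RNA.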